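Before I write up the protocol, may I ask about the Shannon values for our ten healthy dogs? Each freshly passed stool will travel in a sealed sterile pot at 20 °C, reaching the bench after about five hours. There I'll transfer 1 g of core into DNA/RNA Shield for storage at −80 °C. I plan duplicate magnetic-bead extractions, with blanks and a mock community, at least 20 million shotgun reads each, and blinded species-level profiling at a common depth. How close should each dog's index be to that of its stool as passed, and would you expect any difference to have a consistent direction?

I'm asking myself what makes a short room-temperature delay tolerable for human stool, on which these methods were largely developed. It relies on a dense, already crowded community, an interior that stays anoxic, and a DNA readout that still counts recently dead cells. Formed stool from healthy dogs shares those properties, especially when sealed and sampled from the core.

Uneven growth is my main concern, since organisms such as E. coli can multiply after passage. At 20 °C, though, I would expect only a few doublings at most in five hours, and probably fewer within the core. As a rough calculation, a species rising from 0.5% to 2% moves Shannon by only about 0.05 in natural-log units. A substantial shift would need a large bloom or extensive destruction of DNA from dominant anaerobes, and neither is likely so soon.

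I would therefore expect each dog's index to be close to its value as passed, roughly within 0.1 to 0.2, comparable to variation between portions and smaller than the usual spread among dogs. I expect no consistent direction, because growth of a minor species raises evenness while growth of a dominant one lowers it. I would keep the protocol as planned.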